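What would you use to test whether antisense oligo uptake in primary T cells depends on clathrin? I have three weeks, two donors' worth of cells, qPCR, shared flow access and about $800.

I'd use a fluorescent version of your oligo and measure uptake by flow after brief inhibitor treatment. Order it now, as it may take half your budget. Spend the rest on chlorpromazine, Dyngo-4a, labeled transferrin and viability dye.

Use week one to find doses that block transferrin uptake without killing cells, trying 10 to 30 µM of each drug. Pretreat for 30 minutes in serum-free medium, since serum binds Dyngo-4a. Keep activation timing identical between donors, because resting T cells take up little oligo or transferrin.

In week two, run both donors in triplicate with about 0.5 µM oligo for one to two hours, keeping the drugs present. Include vehicle, unstained and 4°C controls, plus parallel ten-minute transferrin pulses. Reduce surface signal with cold heparin washes for oligo and a brief acid wash for transferrin, then compare median fluorescence in live cells. Save week three for repeats.

If both cargoes drop, that supports clathrin involvement, though neither drug is specific. If only transferrin drops, clathrin probably isn't the main route. If a drug raises the oligo signal, leaky membranes may be masking inhibition, especially if few cells normally take it up. Check by adding viability dye during the oligo incubation, and lower the dose if more cells stain than with vehicle.

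If labeled oligo is unaffordable, pulse unlabeled oligo with the inhibitors, wash, and measure target knockdown by qPCR at 24 to 48 hours, first checking that a short pulse works. CRISPR against AP2M1 would be more specific, but fits a better-funded follow-up.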